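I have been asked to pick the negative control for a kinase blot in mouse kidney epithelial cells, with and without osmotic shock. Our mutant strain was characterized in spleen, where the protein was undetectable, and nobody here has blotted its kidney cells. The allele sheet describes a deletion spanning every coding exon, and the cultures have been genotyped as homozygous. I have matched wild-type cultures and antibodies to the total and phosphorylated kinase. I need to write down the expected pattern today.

Does moving from spleen to kidney change my prediction? It could if the allele merely weakened a splice site, since intact exons can still yield protein in other cells. Atchoum fibroblasts, for instance, contain GCN2 before and after UV despite the reported macrophage blank. With such an allele, I would expect a band until I had checked beside a validated deletion.

My cells, however, lack every coding exon on both chromosomes. No difference in splicing can restore sequence that is gone, so I can use them as the negative without further qualification.

I will lyse untreated and shocked cultures of both genotypes in denaturing buffer, load equal amounts, and probe duplicate membranes with the two antibodies. I will confirm transfer with a protein stain. I expect total kinase in both wild-type lanes, stronger phosphorylation after shock, and no specific band in either mutant lane. If something appears there, I will look for cross-reactivity or a sample mix-up.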